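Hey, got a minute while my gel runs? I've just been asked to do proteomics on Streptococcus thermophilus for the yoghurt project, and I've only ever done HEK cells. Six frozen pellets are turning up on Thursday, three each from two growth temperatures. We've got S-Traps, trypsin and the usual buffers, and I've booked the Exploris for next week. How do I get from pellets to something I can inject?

The main change from HEK is breaking the tough cell wall, so add bead beating. Wash the pellets in cold PBS, resuspend in about 300 µL of 5% SDS, 50 mM TEAB, and beat with 0.1 mm glass beads for five 45-second rounds, cooling between. Probe sonication after lysozyme works if there's no beater. Heat at 95 °C for five minutes, spin and run a BCA.

Take 50 µg through your usual S-Trap reduction, alkylation and loading, then digest overnight with 1:20 trypsin. Elute, dry, redissolve in 0.1% formic acid and inject about 500 ng. Prepare all six together and randomise the run order.

Before Thursday, ask whether they grew in milk. If so, wash with 2% trisodium citrate first, or casein will swamp your runs.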